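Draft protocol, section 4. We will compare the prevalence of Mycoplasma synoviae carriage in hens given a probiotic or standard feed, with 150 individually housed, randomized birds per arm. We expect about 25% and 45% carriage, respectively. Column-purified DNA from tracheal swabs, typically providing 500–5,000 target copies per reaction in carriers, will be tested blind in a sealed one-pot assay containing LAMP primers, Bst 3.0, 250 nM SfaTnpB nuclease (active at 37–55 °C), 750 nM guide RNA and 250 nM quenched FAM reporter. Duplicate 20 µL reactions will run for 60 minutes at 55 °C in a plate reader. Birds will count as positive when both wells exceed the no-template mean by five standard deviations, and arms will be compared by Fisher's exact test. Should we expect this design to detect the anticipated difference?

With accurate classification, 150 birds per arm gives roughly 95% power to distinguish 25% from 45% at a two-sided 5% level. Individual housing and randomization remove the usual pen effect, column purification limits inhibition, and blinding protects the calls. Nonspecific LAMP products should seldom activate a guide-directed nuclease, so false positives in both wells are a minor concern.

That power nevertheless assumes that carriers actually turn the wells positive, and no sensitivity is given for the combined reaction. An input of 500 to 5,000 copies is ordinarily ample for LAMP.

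Does successful amplification guarantee a positive well, though? Fluorescence appears only if SfaTnpB then cuts the reporter, and the sole support for that step is an activity range ending exactly at the chosen temperature. If cleavage failed, abundant target would go unseen, and no increase in the number of hens would restore the comparison.

Reasoning identifies this weak point without showing that it gives way. It took an experiment to show that it does. With Bst 3.0 and SfaTnpB together, 55 °C yields amplified DNA but little or no signal, while about 46 to 48 °C gives sensitive detection in a mix with reduced primers and polymerase. Heat inactivation and inhibition by excess product are both suspected causes of the failure, and neither is established.

As drafted, the study would probably find almost no positives in either arm and miss the difference. The incubation should move to about 48 °C for 40 minutes, with primers and polymerase titrated downward if fluorescence is weak. Because the evidence is limited to a few targets, the setting should first be checked on negative tracheal extract spiked at 500 copies per reaction, comparing 44, 46, 48, 50 and 55 °C beside unspiked extract. Study swabs should be tested once both duplicates reliably pass the threshold and the unspiked wells stay below it.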